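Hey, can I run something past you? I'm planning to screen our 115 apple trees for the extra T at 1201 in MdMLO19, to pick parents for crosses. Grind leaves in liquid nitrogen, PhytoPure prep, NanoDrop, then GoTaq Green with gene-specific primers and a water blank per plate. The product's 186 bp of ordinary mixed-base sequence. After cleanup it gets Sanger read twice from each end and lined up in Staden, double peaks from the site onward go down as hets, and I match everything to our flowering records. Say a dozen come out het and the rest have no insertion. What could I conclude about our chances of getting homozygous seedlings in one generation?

The crosses depend on those dozen being real hets, so could the double peaks be artefacts? That's very unlikely here. Slippage needs a repeat or long single-base run, which you don't have, and poor cleanup wouldn't give clean traces that split by one base at the same site from both ends, twice.

Each diploid carrier passes the insertion to half its gametes. Crossing with a non-carrier gives no homozygotes, and apples are largely self-incompatible, so you'll need two cross-compatible carriers with overlapping bloom. A dozen should offer several pairs.

So your chances are good. With normal segregation, expect about a quarter of those seedlings to be homozygous for the insertion, roughly 25 per 100.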